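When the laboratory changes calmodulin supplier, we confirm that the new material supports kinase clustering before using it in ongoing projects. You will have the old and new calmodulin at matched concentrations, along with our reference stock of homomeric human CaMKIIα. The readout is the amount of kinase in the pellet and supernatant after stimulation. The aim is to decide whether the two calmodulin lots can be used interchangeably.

1. Read the isoform on the stock label, because it determines the spin. Pure β forms slowly sedimenting clusters that require 100,000 × g. Our reference is α, so the standard 16,000 × g is sufficient.
2. Remove existing aggregates from the kinase with 45 min at 100,000 × g and 4 °C, since they would inflate every pellet.
3. Assemble replicate reactions with 1 µM of either calmodulin lot. Use one master mix giving 0.5 µM kinase, 10 mM MgCl2, 2 mM CaCl2 and 1 mM ADP in low-salt buffer at pH 6.4, so that only the lot differs.
4. Include kinase at pH 7.4 with EGTA and no calmodulin, calcium or ADP to establish the baseline.
5. After 5 min at room temperature, centrifuge identical volumes for 30 min at 16,000 × g and 4 °C. Unclustered holoenzymes remain in solution at this force.
6. Express each pellet as a share of pellet plus supernatant, and note its ratio to the baseline share. Accept the new lot if both lots give a clear increase and agree within normal replicate scatter.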